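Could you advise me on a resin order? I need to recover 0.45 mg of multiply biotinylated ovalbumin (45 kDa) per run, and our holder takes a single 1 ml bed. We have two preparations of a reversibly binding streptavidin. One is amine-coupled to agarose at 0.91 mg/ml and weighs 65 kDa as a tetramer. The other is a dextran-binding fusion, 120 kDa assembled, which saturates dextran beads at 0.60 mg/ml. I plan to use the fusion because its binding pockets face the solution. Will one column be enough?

Probably not with the fusion. Your bed is fixed, so rank the resins by ligand density multiplied by targets bound per ligand. Orientation improves the second number, but a bulky anchor can cost more in the first.

Convert to moles using each assembled mass. The agarose carries 14 nmol/ml and the dextran only 5, a gap that milligrams disguise.

Capacity in mg/ml is density × usable sites × efficiency × target kDa ÷ 1,000. Assume two usable sites per tetramer, with efficiencies of 0.5 for amine coupling and 0.75 for the fusion. That predicts 0.63 mg/ml for the agarose and 0.34 for the dextran. Loading to 80% allows about 0.50 and 0.27 mg, so choose the agarose. Running the fusion half saturated, to let detached ligand rebind, would roughly halve its figure.

Those efficiencies rest on little evidence and may differ for ovalbumin. Overload one column, allow 30 minutes of contact, and subtract the protein in the flow-through and washes from the input. Measure the eluate too, since you need 0.45 mg back.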